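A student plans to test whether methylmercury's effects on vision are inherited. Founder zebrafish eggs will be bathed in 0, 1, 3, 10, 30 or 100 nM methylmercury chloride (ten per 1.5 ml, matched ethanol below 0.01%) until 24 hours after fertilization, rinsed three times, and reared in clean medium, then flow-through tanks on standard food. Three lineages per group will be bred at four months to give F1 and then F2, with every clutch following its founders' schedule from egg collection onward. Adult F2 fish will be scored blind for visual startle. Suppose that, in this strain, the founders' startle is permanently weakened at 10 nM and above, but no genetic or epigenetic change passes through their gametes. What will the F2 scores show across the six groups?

I start with what the startle score responds to, which is the tested fish's own visual and motor function. It can't distinguish inherited damage from damage acquired as an embryo. With nothing inherited, I would expect six similar groups, provided the F2 fish never meet a meaningful dose.

Could mercury carry over? A founder's tiny embryonic burden is diluted enormously by growth, leaving far too little in its eggs to rival a 10 nM bath. Background mercury in food or water would be shared by all groups. Neither route is convincing.

But every clutch follows its founders' schedule from egg collection onward, and that schedule begins with the methylmercury bath. As written, F1 and F2 embryos are each dosed afresh for their first 24 hours, the very treatment that permanently weakens startle. The rinses and clean tanks come too late, just as they did for the founders.

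I therefore expect normal F2 scores at 0, 1 and 3 nM and weakened startle at 10, 30 and 100 nM, much like the founders. This would look inherited but be direct toxicity. The student should expose only the founders and raise all F1 and F2 eggs in clean medium, in which case all six groups should score alike.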